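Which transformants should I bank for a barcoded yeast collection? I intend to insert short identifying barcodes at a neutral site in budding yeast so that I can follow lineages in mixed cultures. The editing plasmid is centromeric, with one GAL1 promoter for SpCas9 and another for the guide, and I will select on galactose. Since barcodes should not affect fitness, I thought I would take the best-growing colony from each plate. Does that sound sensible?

You would end up with a collection in which most strains have no barcode. With that plasmid, only around one large colony in twenty contains the edit. The two GAL1 promoters recombine with each other and delete the Cas9 cassette, yet the plasmid remains selectable, so growth on the plate is no assurance of editing.

Go for the small colonies, even though your insert is neutral. Given a good guide, up to nine in ten of them are edited. You are not choosing permanently weak strains, because clones with harmless edits return to normal growth when they lose the plasmid.

For a workable routine, grow the transformations for 4 days at 30°C on selective medium with 20 g/L galactose. Patch several small colonies per barcode onto the same medium and give them another 1–2 days at 30°C. Amplify across the target and sequence the positives. Try a few barcodes first, as a poor guide can leave even the small colonies unedited.

Bank the sequence-confirmed clones from small colonies after they have lost the plasmid.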